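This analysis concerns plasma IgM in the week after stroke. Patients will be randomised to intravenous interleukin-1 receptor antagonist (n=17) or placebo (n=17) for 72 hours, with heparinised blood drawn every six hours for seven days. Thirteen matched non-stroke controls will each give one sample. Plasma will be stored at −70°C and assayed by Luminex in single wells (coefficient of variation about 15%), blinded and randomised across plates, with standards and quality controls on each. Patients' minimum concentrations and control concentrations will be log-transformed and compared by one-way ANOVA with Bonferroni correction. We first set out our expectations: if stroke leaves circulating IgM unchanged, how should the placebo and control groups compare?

Taking the handling first, heparin, freezing and storage could affect IgM recovery, but should affect both groups alike if controls use the same tubes. Placebo infusion, other fluids and line flushes can dilute patients' samples. With proper discard volumes, I'd expect only a modest effect, which albumin would help reveal. Randomising plates prevents systematic plate bias, but leaves random error in every well.

That error matters because of the final step. Each patient contributes the lowest of about 28 measurements, whereas each control contributes just one. The lowest of 28 independent readings lies, on average, about two standard deviations below their mean. With a 15% coefficient of variation, that is roughly 0.3 natural log units, or 25% lower, even if true IgM never moves. Ordinary fluctuation within each patient would widen the gap. Log transformation, blinding and Bonferroni correction don't remove this bias.

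You should therefore expect the placebo minima to be roughly 25–30% below the control values even if stroke does nothing, with a similar artefact in the treated group. IgM varies widely between people, so the difference may not reach significance, but false positives will be much more likely than the nominal rate. Compare controls with a prespecified time point or each patient's mean log concentration, or fit a mixed model to the time course. If the nadir itself matters, you need controls sampled on the same schedule.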